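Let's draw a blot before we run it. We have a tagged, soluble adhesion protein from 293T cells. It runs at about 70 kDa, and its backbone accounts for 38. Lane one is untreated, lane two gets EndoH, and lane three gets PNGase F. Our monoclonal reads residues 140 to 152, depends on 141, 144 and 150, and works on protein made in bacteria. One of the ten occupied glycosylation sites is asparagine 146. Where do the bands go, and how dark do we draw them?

Begin by drawing the entire epitope as a bar and marking every glycosylation site on or beside it. There is 146, right between two contacts. That should make you plan for a faint or empty third lane.

Many of you wanted your darkest band there, because stripping sugars uncovers the peptide. But PNGase F also alters the peptide, turning the glycosylated asparagine into aspartate. The bacterial protein tells us that the antibody can do without sugar, but that protein still has asparagine. And the contact list cannot tell us whether a new negative charge next door is acceptable. So put a dashed outline at 38 kDa and write "protein present, possibly undetected."

Now take lane two separately. EndoH removes high-mannose and some hybrid glycans, leaving one sugar on an intact asparagine, so the antibody may well bind. Draw a smear from 70 down toward 38 for mixed glycans, or little shift for mostly complex ones. You have to check which your cells produce.

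Next, add controls. Stain the same digests with Coomassie and probe a duplicate blot for the tag. Load enzyme alone too, because PNGase F runs near 35 kDa and could pass for our product.

Suppose lane three does come up empty. If the stain and tag both show protein, recognition was lost. If both blots are blank, check the transfer. If the stained band has gone too, suspect that you lost the protein.

I should tell you that the evidence here is slim, and the aspartate explanation remains untested. You could test it by comparing binding to two synthetic peptides, with asparagine or aspartate at 146. Worry much less with polyclonal sera or epitopes far from glycans. Some antibodies even bind better after digestion, so validate each before treating darkness as amount.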